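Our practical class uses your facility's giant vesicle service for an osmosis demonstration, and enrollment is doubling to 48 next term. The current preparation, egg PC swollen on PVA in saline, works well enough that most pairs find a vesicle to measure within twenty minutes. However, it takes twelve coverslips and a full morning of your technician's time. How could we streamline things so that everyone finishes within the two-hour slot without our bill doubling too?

The best saving is to make one pooled batch and let the vesicles settle, so students spend less time searching. I would keep egg PC on PVA and change the following:

1. Swell in 200 mM sucrose and dilute into osmotically matched glucose. The vesicles sink into one focal plane and stand out in phase contrast.
2. Grow on three or four full slides, harvesting about 1 mL from each. At 50 µL per pair, 24 pairs need only 1.2 mL. Slides can be coated with PVA in bulk beforehand.
3. Prepare the batch the day before, refrigerate it, and check a drop before class.
4. Have students mix their aliquot with 150 µL glucose in BSA-blocked, rinsed wells, then cover them and let them settle during a 15-minute briefing.
5. Have them gently add 20 µL of 1 M glucose, raising osmolarity by about a third. Expect floppy or budding vesicles as well as shrinkage.

Trial this once with a single slide to confirm the yield and dilution. If the lesson requires saline, keep it and add 100 mM sucrose inside and matching glucose outside. In saline, vesicles tend to grow as crowded, attached domes, so spread the lipid thinly (start near 1.3 µg/cm²) and harvest by pipetting gently just above the film. Avoid tapping, which releases clusters, and sonication, which damages vesicles. Egg PC may need a different load, so check for single vesicles in the trial. Keep a spare well and a recorded movie for anyone who gets stuck.

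This should fit within the present technician time, though the trial should come before a firm quote. If microscopes are limited, run two 40-minute imaging shifts.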